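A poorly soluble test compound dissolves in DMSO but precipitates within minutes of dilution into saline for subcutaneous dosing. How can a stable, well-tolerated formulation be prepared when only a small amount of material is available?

My first choice would be 20% hydroxypropyl-beta-cyclodextrin or sulfobutylether-beta-cyclodextrin in water, with no more than 5% DMSO. The compound precipitates because DMSO loses its solvent power sharply on dilution, whereas cyclodextrin keeps working and is well tolerated subcutaneously.

First calculate the lowest concentration you can use. Rats tolerate up to about 5 mL/kg and mice 10 mL/kg, so a 5 mg/kg rat dose needs only 1 mg/mL. Make a DMSO stock at twenty times that concentration and add 5 microliters to 95 microliters of each candidate vehicle while vortexing. Each trial then costs just 0.1 mg. Brief sonication and warming to 37 °C can help.

Alongside the cyclodextrins, try 5% DMSO, 5% Kolliphor EL and 90% saline, which often suits very lipophilic compounds, and 5% DMSO, 40% PEG 400 and 55% water, which is hypertonic and best kept to small volumes. For these, mix the stock with the surfactant or PEG first and add the aqueous part last, slowly. If the compound is ionizable, lower the pH for a base or raise it for an acid, staying within about 4 to 9. Use 5% dextrose for hydrochloride salts, since saline can reduce their solubility.

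Inspect each trial immediately and at 1, 4 and 24 hours, ideally under a microscope. Also dilute a sample tenfold into warm phosphate-buffered saline, because clouding warns of precipitation at the injection site. For the best candidate, centrifuge and confirm the supernatant concentration by HPLC or UV. Prepare it fresh daily and sterilize through a small, low-binding 0.22 micrometer filter, checking recovery.

If nothing stays dissolved, use a finely ground suspension in 0.5% methylcellulose with 0.1 to 0.2% Tween 80, or sterile sesame oil if the compound dissolves in it. Both absorb more slowly, so recheck your pretreatment time. Try the final formulation in two or three animals, inspect the sites over 48 hours, and give controls the identical vehicle.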